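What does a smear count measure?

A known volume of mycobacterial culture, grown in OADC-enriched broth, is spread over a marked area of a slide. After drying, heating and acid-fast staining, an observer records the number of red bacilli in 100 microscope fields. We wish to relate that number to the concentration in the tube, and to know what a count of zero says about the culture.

Let the concentration be C and the drop volume V. If the fields cover a fraction f of the smear, they initially contain about CVf cells. Only a fraction r remains through staining, and a fraction s of those is recognizably red. With b artifacts mistaken for bacilli, the expected count is:

N = CVfrs + b.

Reading N directly as abundance assumes that r is high and steady. For heat-fixed broth it is low, even with albumin, so zero may simply mean that the smear washed away. Reading more fields cannot restore those cells. The procedure follows from controlling each term.

1. Raising r requires albumin together with UV-C, which probably cross-links it into a mesh, though this is unconfirmed. OADC already gives the necessary 0.5% or so. Try supplementing albumin-free suspensions to that level.
2. To standardize V and f, spread a fixed volume of 30–50 µL over a 1 cm circle. Dry it completely and heat at 65°C for 2 hours.
3. Now supply the light to the bare, upturned smear. Ten minutes at 3.5 mW/cm² gives 600 × 3.5 ÷ 1,000 = 2.1 J/cm². A crosslinker of irradiance I thus needs about 2,100/I seconds. A closed cabinet's germicidal lamp needs 4 hours or more. Stain as usual, handling the slide as viable.
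4. Exposure raises r but can lower s, so their product must be checked. Make triplicate slides from one culture at several times, each paired with a slide under dark paper. Because CVf is constant, coded counts of 100 fields at 1,000× reveal changes in rs. Take the shortest time yielding many strongly stained cells. Haze cannot replace counting, as it appears even when C is zero.
5. Retaining the film also retains debris and red background, with an unknown effect on b. Assess this using uninoculated broth.

A large C can disguise a reduced s, so sparse samples and direct specimens require separate validation.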